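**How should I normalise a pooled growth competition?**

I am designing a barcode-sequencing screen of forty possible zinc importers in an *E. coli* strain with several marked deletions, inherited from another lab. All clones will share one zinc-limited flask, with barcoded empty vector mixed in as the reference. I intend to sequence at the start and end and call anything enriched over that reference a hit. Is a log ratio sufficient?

**Best answer**

The ratio is fine, but its denominator needs checking. If empty-vector cells die more often, useless inserts will look enriched. In iron-restricted cultures of the prophage-carrying mutant GR536, empty pBAD30 promotes lysis that an unrelated insert can reduce. Your pairing may be unaffected, but endpoint counts cannot distinguish rescue from reduced lysis.

Before pooling, grow plasmid-free, empty-vector and unrelated-insert strains separately, with limited and ample zinc and no antibiotic. Take OD600 readings about six minutes apart and look on linear axes for stalls or dips under roughly 0.25. Retain the empty vector if the traces coincide, and drop it as a reference if it dips more.

Put several barcoded unrelated inserts in the pool, and run it in both media. For each medium, calculate:

score = log2[(candidate/unrelated reads at the end) / (candidate/unrelated reads at the start)]

The plasmid-free host has no barcode, so retest promising clones individually. Advance to uptake assays only those that outgrow both that host and an unrelated-insert control specifically when zinc is limiting.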